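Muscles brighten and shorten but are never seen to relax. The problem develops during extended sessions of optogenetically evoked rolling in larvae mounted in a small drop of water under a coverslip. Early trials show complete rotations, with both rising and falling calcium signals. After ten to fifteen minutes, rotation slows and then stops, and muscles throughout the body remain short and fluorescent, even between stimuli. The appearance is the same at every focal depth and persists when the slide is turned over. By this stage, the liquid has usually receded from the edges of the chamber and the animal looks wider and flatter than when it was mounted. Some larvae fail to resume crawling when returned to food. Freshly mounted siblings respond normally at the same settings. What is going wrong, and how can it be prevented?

The preparation is most likely drying out. As the drop evaporates, surface tension pulls the coverslip down and compresses the larva, which explains the receding liquid and flattened body. Compression first prevents rotation and then, probably together with hypoxia, injures the muscles so that they cannot clear calcium or relax.

Prevention depends on fixing the chamber height and keeping it wet:

- Support the coverslip on spacers close to the thickness of the larva. Layers of tape or No. 1 coverslips, about 0.15 mm each, work well. Start around 0.3 to 0.5 mm for second instars or 0.7 to 1 mm for third instars, and adjust until the animal just rolls freely.
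- Add a few microlitres of water at the edge every two or three minutes, before it recedes. Damp tissue around the chamber slows evaporation.
- Limit each mount to about five minutes, since a submerged larva can become hypoxic even without compression. Rest it on moist food if more trials are needed.
- Keep stimuli to a few seconds, 30 to 60 seconds apart, with the excitation light off between trials.

To confirm the cause, leave one larva in the original mount and another in a supported, replenished chamber for fifteen minutes without illumination, then stimulate both. Failure only in the original mount implicates drying and compression. If both fail, suspect hypoxia and use shorter mounts or a gas permeable membrane. If both respond, repeat with the usual illumination, which may be speeding evaporation. Failure in a wet, supported chamber only under illumination points to heating, phototoxicity or overstimulation, and calls for lower power and fewer trials. Blue imaging light can itself activate opsins, including Chrimson.

Exclude trials recorded after body width or resting fluorescence begins to rise, because muscle timing may be abnormal well before rolling stops.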